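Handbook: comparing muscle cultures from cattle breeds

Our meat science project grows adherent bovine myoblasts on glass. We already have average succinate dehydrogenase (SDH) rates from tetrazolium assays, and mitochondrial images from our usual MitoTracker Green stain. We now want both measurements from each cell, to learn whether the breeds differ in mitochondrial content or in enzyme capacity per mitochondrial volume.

1. Replace MitoTracker with matrix-targeted GFP. Even 200 nM MitoTracker Green for 15 minutes can lower SDH activity, despite washing and an artificial electron carrier. The loss need not be equal between breeds.
2. Apply CellLight Mitochondria-GFP at the manufacturer's dose for 24 hours at 37 °C. Use it for every breed, because GFP can give larger volumes than dye.
3. Compare activity in 20–30 labelled, imaged cells and as many unlabelled cells. The evidence on both labels is limited and comes from human airway muscle, so cattle need their own check.
4. Collect 0.5 µm confocal slices of evenly labelled cells, then deconvolve and threshold. Divide mitochondrial volume by cell volume to allow for cell size.
5. Assay those cells with saturating succinate, so that the rate reflects capacity. Read optical density at 570 nm every 15 seconds, and subtract the succinate-free slope from the linear slope to remove background.
6. Divide by 26,478 M⁻¹ cm⁻¹ and the verified path length in centimetres. Divide again by the volume fraction to separate capacity from content.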